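Anyone studying mobile DNA in fission yeast might assume that wrecking the integrase gene shows what happens when only DNA insertion fails. But the integrase protein also assists recombination, independently of its catalytic work, and a frameshift abolishes both contributions. The general difficulty is that a blunt removal measures everything that depended on the thing removed.

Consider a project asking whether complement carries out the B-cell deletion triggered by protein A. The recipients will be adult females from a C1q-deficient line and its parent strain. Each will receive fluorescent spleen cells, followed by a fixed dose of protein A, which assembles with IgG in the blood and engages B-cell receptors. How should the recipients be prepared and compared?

This plan also removes a whole protein to ask about one of its jobs, so losses elsewhere could swell the answer. The mouse line is the frameshift, and complement attack is the activity under test. The overlooked contribution is probably C1q's lifelong influence on antibodies. Less suitable IgG would mean less deletion, easily mistaken for a need for complement. Yeast workers can switch to a catalytically dead protein, whereas here the practical course is to replace what may have changed.

Provide both strains with the same IgG, and ask whether they still differ. A normal serum total won't suffice, because effectiveness depends on subclass. Give 1 mg of polyclonal human IgG intraperitoneally 24 hours before transfer, vehicle recipients included. Avoid monoclonals, which can make the challenge fatal. Count cells at 72 hours, and if deletion now matches, report that C1q is not required under these conditions.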